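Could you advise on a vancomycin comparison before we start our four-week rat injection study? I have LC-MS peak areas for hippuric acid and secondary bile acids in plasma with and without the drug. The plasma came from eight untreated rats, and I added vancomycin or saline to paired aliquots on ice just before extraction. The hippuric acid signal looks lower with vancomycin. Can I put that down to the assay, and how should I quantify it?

These differences arise after the blood has left the animal, during extraction or measurement. When living rats receive repeated vancomycin injections, falling hippuric acid and secondary bile acids may reflect effects on gut bacteria. Your donors never received the drug, so that explanation cannot apply.

Go ahead with an ordinary interference test. Calculate log10(drug aliquot / saline aliquot) for each rat, then back-transform the mean and its 95% confidence interval. Compare this with your acceptance limit. If the bias is too large, adjust the chromatography or use isotope-labeled hippuric acid as an internal standard, and retest.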